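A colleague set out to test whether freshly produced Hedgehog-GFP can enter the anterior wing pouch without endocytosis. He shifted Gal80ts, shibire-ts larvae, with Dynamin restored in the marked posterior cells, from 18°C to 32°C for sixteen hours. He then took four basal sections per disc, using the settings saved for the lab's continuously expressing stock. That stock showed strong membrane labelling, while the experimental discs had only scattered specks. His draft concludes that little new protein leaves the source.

The conclusion does not follow from these sections, because they omit the region where much of the protein is expected. The saved settings suit tissue that was loaded with Hedgehog-GFP before the block, where old protein or higher dose may account for the basal labelling. When synthesis starts with the block, Hedgehog instead forms apically biased puncta, with some lower down. A nearly empty basal section is compatible with successful release.

He should reimage the slides, if they are still in good condition, from the basal surface through the lumen at roughly 0.5 µm steps. XZ projections will show whether the missing signal lies higher up and help separate it from peripodial expression. This check matters because the apical bias has only been described qualitatively.

He should then set particle thresholds against uninduced discs, calculate shortest 3D distances to the posterior marker, and normalize each disc's histogram to its own total before comparing with unblocked controls. Phalloidin and Patched staining should confirm surface retention. The revised draft can then describe where new protein accumulates, while leaving its transport route open.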